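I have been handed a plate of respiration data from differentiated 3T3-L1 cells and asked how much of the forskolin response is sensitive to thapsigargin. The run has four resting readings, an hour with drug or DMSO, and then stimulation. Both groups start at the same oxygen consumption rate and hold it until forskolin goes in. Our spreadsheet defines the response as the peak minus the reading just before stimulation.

Is that a fair starting point? It would mislead me if thapsigargin had pushed resting respiration up, because the step to the peak would shrink even with the peak unchanged. I would then have to measure from the readings taken before the drug. Here, though, the rate stayed level throughout the hour of exposure, so either baseline gives the same answer. I will use the spreadsheet as it stands, divide the mean treated response by the mean DMSO response, and subtract that ratio from one to get the sensitive fraction.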